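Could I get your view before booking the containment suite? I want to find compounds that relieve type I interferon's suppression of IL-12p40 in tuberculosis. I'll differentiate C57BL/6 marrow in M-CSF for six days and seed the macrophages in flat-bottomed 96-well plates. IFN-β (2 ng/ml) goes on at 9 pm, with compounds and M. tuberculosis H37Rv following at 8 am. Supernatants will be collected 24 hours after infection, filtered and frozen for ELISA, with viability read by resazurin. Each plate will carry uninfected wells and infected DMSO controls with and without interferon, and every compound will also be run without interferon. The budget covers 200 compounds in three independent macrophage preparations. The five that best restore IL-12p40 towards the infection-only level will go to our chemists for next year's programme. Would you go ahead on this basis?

The ELISA will report all the p40 accumulated over 24 hours, so I first wonder what could raise it without relieving interferon's effect. A general macrophage stimulant could, but running every compound without interferon should expose that. Toxicity could hide a rescue, and resazurin should catch the serious cases. Filtration might lose some cytokine, although similar losses across wells would leave the ranking intact. The infection also induces its own type I interferon, but infection alone remains a reasonable reference for the effect of added cytokine.

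What troubles me more is whether there will be much suppression to relieve. Interferon arrives eleven hours before the bacteria. It restrains IL-12 partly by boosting the IL-10 made in response to bacterial sensing, so the overlap between those signals matters. Overnight, interferon can be consumed, its receptor internalised, and feedback inhibitors such as SOCS1 and USP18 induced. By morning, the cells might produce nearly normal p40 on infection. Inactive compounds would then sit close to the infection-only level, and noise would still supply a top five. Your DMSO controls would reveal this, but only once the frozen supernatants were assayed and the screening money spent.

Suppression could instead persist through proteins induced overnight. In that case, the compounds would arrive after the initiating signal had done its work, and a real inhibitor of that signal could look inactive. Nothing described establishes that this schedule gives suppression that is both substantial and still reversible at 8 am.

I would book a small pilot before committing to the full screen. Compare overnight interferon with interferon added at infection, just after compound addition, including infection-only wells and a receptor-blocking antibody given when the compounds would be. Then screen using whichever schedule gives clear suppression and clear rescue. I am unsure whether overnight exposure will actually fail, but fairly confident that the risk justifies one pilot before next year's chemistry depends on it.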